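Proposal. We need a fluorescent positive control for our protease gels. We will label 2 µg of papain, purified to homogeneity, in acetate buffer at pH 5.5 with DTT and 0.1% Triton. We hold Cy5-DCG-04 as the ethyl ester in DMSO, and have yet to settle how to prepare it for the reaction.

Review. This puts a reagent meant for cellular unmasking into a tube with no cells, where it may stay masked and be less discriminating. In extracts with scarce proteases, the ester can label mainly unrelated proteins, probably because it lacks the acid's positioning carboxylate, so prior hydrolysis in base is useful there.

That problem requires other proteins to label, and your tube contains only papain, in ample quantity. There are no bystanders to hide it or be mistaken for it.

Simply dilute the stock to 1 µM in the reaction. Label for an hour at room temperature in the dark, heat in reducing SDS buffer, and load it beside your samples.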